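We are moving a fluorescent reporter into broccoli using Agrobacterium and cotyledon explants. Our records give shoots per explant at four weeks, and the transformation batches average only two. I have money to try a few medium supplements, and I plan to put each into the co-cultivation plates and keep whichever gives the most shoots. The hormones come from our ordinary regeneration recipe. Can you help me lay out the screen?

Shoot counts after inoculation reflect both the tissue's ability to regenerate and its reaction to infection, which can remove around half the shoots in Chinese cabbage. A protective supplement may have to act before the bacteria arrive, so a screen confined to co-cultivation could discard a useful one.

Start with tenoxicam, which dampens plant immunity. In Chinese cabbage, 50 µM in the germination medium can add a third or more to shoot yield, while later application brings no apparent gain. That evidence is narrow, and the compound does not work in every Brassica, so broccoli needs its own test.

1. Give 50 µM during germination only, co-cultivation only or shoot induction only, with matching solvent controls.
2. Include uninfected explants to measure the loss from infection.
3. Use three replicates of 50 explants per treatment.
4. At 25–30 days, calculate total shoots per explant and fluorescent shoots per explant.

Test your other supplements at all three stages too. Also run an ascending NAA series at constant cytokinin on inoculated explants, because your ordinary recipe may leave them short of auxin.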